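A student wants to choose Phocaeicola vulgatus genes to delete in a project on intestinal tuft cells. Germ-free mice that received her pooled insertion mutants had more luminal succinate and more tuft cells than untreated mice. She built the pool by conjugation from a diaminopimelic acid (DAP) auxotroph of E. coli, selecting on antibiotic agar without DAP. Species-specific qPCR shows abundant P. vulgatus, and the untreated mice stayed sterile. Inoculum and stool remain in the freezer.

**1. What must she establish before choosing genes?**

She must show that P. vulgatus caused the changes. The donor usually resists the selecting antibiotic and may outlast DAP withdrawal, then expand in an empty gut. E. coli makes and consumes succinate, so her deletions could target the wrong organism. Neither her qPCR nor her sterile controls would expose it.

**2. How should she look for it?**

She should culture the inoculum aerobically with and without DAP, which excludes the anaerobic recipient. Whatever grows, she should also run shotgun profiling or E. coli qPCR on stool, including germ-free, blank and donor-spiked controls. Positives need donor-specific markers and culture to establish identity and viability.

**3. When can gene selection proceed?**

It can proceed if only the recipient is detected, with the detection limit recorded. Otherwise, she should report both loads as a mixed exposure and first reproduce the phenotype with pure wild type or a verified donor-free pool. A poor correlation between succinate and donor load would not excuse her from that repeat.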